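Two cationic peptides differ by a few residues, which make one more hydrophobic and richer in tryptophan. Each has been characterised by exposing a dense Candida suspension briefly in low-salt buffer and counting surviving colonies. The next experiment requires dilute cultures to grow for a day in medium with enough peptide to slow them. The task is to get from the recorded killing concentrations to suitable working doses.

Write the growth-inhibiting concentration as roughly K × S / R. K is the buffer killing concentration, S is the salt penalty, and R is the relief from fewer cells, longer exposure and an easier endpoint. S differs between analogues, so no common multiplier follows. S/R can be near one for a tolerant, hydrophobic peptide and near thirty for a sensitive one. Dosing at a quarter to a half of the inhibitory level thus gives 0.25 to 0.5 K, or about 8 to 15 K. These factors are thinly supported, so titrate each peptide in the final conditions where possible.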